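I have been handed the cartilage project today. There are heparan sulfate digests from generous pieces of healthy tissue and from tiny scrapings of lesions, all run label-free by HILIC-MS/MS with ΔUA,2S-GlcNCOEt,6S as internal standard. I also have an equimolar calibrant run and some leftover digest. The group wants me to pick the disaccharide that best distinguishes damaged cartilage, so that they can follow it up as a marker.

If I simply rank differences in percentage, I could end up selecting a marker of sample size. Every vial has the same spike, so anything it contributes weighs most in the scrapings. My instinct is to worry about the trisulfated species losing sulfate, but ΔUA,2S-GlcNAc,6S comes first because it most resembles the standard. Its floor could be around ten times higher than the others'. That figure is thinly supported and may depend on the lot, so I need my own blanks.

I will inject solvent and replicate spike-only vials before anything concentrated, and extract all eight analytes. Then I will vary the spike to see whether any background follows it.

With R as summed fragment area over internal standard area, I will use amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank), rerunning the leftovers alongside matched blanks and a calibrant well above background. These values will be semi-quantitative. Anything I cannot distinguish from the blanks gets reported as not detected.

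Lastly, I will dilute a healthy digest to lesion levels, keeping the spike fixed. If it starts to resemble a lesion, I cannot trust that candidate.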